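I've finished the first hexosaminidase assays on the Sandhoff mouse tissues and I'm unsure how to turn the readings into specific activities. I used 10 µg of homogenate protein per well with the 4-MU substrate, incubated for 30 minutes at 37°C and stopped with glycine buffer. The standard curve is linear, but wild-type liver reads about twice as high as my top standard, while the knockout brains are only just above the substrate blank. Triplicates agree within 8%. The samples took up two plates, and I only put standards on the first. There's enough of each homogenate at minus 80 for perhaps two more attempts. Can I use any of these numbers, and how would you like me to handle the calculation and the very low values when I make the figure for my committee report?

The plate one readings within the standard range are usable. Wild-type liver needs repeating, since it may also have depleted the substrate, and plate two is provisional unless both plates were read together at the same fixed gain.

I would use one thaw as follows:

1. Put standards and substrate blanks on every plate, adding extra low standards and at least six blanks.
2. Dilute wild-type liver 1:5 and 1:10, and check that both give the same specific activity.
3. Incubate knockout brains for two hours, with matched blanks and homogenate controls stopped at time zero.
4. Rerun the plate two samples alongside a few from plate one, and aliquot the remainder.

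Subtract the blank, convert fluorescence to nmol 4-MU per well, and divide by mg protein and hours. For your original conditions, nmol divided by 0.005 gives nmol/h/mg. Standards must match the samples in final volume and stop buffer.

Plot individual mice with mean and SD, one panel per tissue. Set the detection limit at the blank mean plus three SDs, and show anything below it as open symbols labelled "below detection". Very low knockout values are expected, and a trace can come from hexosaminidase S. If the report is due first, show the valid plate one data as preliminary.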